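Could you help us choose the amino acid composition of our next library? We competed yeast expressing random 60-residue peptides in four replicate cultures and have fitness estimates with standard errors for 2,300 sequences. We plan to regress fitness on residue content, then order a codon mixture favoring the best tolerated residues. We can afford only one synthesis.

Before ordering, find out how many independent peptides support those coefficients. Mutation and library construction can create near-identical variants that survive read filters and recur in all four cultures. If one successful family supplies a fifth of your rows, whichever residues its founder happened to contain will look convincingly favorable.

Calculate all pairwise edit distances, including flanks, and plot them. Unrelated inserts will differ at most positions, while relatives sit near zero. Group them by single linkage, choosing a cutoff within a range where membership stays constant. Check the family sizes, since redundancy is hard to predict. If you find only singletons, proceed as planned.

Otherwise, add family as a random effect. For an interpretable R², collapse each family to Σwx/Σw, where x is the variable being averaged and w = 1/SE² for fitness, and weight it by Σw. Refit using only each family's most precisely measured member, and base the mixture on effects that persist.

Even those effects describe only peptides abundant enough to detect, as the worst tolerated may have vanished before sequencing.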